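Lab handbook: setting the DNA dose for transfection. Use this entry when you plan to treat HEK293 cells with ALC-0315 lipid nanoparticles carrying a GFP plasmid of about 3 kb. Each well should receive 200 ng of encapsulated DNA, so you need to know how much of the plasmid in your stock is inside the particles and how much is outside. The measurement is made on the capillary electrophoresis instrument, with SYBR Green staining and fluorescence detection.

1. **Suppress electroosmotic flow with a dynamic neutral coating, and run at −10 kV with 0.6 psi.** This choice matters most. In bare silica at +10 kV with the same pressure, free plasmid hides under the main particle peak, so you could count it as part of the dose. Reversal brings it out first, at the cost of resolution among particle subpopulations and DNA variants. Both behaviours are known only from unquantified traces of one plasmid.

2. **Match the conditions under which the separation holds.** Use a 50 µm capillary, 40 cm long and 30 cm to the detector, with 25 mM Tris at pH 8.0 and 1:10,000 SYBR Green. Stain samples with 10% v/v of 1:100 SYBR Green.

3. **Identify the early peak.** Spike one aliquot with plasmid, and disrupt another with 10–50% v/v propanol for 10 minutes at room temperature. Both should enlarge the peak where plasmid alone runs. This locates free DNA, although DNA–lipid complexes could share the peak.

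4. **Test recovery, because quantitative accuracy has not been established.** In both modes, run plasmid alone, intact particles and particles with two known plasmid spikes. A mode passes if a separate peak grows by the expected amounts.

5. **Calibrate in the mode that passes.** As a first approach, measure free DNA in an intact aliquot and total DNA in a fully disrupted one, each against matrix-matched standards. Peak area shares will mislead you, since disruption raises fluorescence and intact formulations with similar DNA content give different areas.

6. **Calculate the dose.** After correcting for dilution, percent free DNA is 100 × free/total. The volume per well in µL is 200/(total − free), with concentrations in ng/µL.

7. **Dose only from a checked measurement.** If neither mode passes, adjust the voltage-to-pressure ratio and repeat step 4, or use an independent assay before treating the cells.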